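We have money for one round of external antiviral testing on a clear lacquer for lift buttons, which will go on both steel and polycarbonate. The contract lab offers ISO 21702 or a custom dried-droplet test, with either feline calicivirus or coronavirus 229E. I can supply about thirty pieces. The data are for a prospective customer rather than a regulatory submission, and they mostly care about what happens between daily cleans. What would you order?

I would order the dried-droplet test with 229E. It resembles contamination on a button, whereas ISO 21702 keeps the surface wet under film, usually for 24 hours, which can flatter a coating.

Ask for a light soil load, ordinary room humidity, and contact times of one and six hours. Divide the thirty pieces equally between steel and polycarbonate, giving for each:

- Three uncoated pieces for recovery at time zero.
- Six uncoated pieces, three per contact time.
- Six lacquered pieces, three per contact time.

The lab will also need material for cytotoxicity and neutralisation controls, so ask whether offcuts will do. If not, drop the later time point on steel. Confirm before ordering that their 229E survives six hours dry well enough to show a 3 log reduction, and shorten that time if necessary.

Wipe all pieces about thirty times with the customer's cleaner, then rinse and dry them, so the result says something about durability. Try one polycarbonate offcut first, as some cleaners craze it.

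Choose feline calicivirus instead if norovirus is the customer's concern and your active works on non-enveloped viruses, as it is generally the harder test. ISO 21702 is better only if their purchasing team requires a named standard, which is worth asking before you commit. In that case, check the bare steel titres against bare polycarbonate, since steel may itself reduce coronavirus during long wet contact and hide the lacquer's effect.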